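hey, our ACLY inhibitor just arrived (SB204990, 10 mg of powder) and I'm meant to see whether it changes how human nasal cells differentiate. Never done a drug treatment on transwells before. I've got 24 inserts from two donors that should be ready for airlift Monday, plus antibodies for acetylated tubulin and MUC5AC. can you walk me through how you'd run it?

I'd treat from airlift to day 28 through the basal medium. For each donor, use three inserts each for vehicle and 3, 10 and 30 µM SB204990. Those are unvalidated starting doses, and the highest may prove toxic over four weeks. Only airlift on Monday if the cells are fully confluent.

Beforehand, make a 30 mM stock in DMSO. That's roughly 0.85 ml for 10 mg, but check the molecular weight on your vial. Dilute some to 10 and 3 mM and freeze small aliquots at minus 20°C or below. Adding each at 1 µl per ml gives 0.1% DMSO throughout, which you should match in the vehicle wells.

At airlift, remove the apical medium and add treated medium underneath, typically 500 µl for 6.5 mm inserts. Feed Monday, Wednesday and Friday with freshly diluted drug. Once mucus appears, wash the surface weekly with warm PBS. Photograph weekly and measure resistance if you can. Persistent leaking or cell loss suggests toxicity, so rely on the lower doses if that happens.

On day 28, wash off the mucus and fix two inserts per group in 4% paraformaldehyde for 15 to 20 minutes, saving half of one fixed membrane in PBS. Permeabilise the rest with 0.2% Triton, block, and stain with both antibodies and DAPI, checking that your secondaries can distinguish them, since both are often mouse. Mount the membranes cells up and take five random z-stacks each. Score ciliated area, MUC5AC positive cells and nuclear density blind, using apical slices for cilia because acetylated tubulin also labels cytoplasmic microtubules.

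Blocking ACLY can reduce ciliation, though not in every setup. Stain the saved halves for acetylated histone H3, which should fall if acetyl-CoA is depleted. Before concluding that ACLY doesn't matter, confirm that drop and try BMS-303141 or ACLY knockdown.

Use the third insert for FOXJ1, MUC5AC and KRT5 qPCR. FOXJ1 is especially useful because ACLY inhibition could reduce tubulin acetylation without removing cilia. Plot the donors separately and treat this as a pilot. If both respond, repeat the best dose in more donors. Before adding an acetate rescue to bypass ACLY, test acetate alone at 1 and 5 mM. In some airway cultures, 5 mM itself blocks differentiation and could hide a rescue, so use a dose that spares yours.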